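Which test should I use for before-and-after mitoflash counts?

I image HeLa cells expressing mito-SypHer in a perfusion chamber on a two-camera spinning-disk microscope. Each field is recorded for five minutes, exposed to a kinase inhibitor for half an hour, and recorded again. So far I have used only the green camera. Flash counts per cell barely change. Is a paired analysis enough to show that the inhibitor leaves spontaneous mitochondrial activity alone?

Pairing suits your design, but you need the second camera before any test can answer this. Each flash is a matrix pH response to a short loss of membrane potential, which gives:

flash rate = depolarization rate × fraction of depolarizations that flash

That fraction is called coupling. A drug can raise the rate while cutting coupling, as staurosporine can, so steady counts could conceal two large changes. I would repeat the experiment as follows.

1. Keep TMRM in all perfusates, trying 4 nM first, and hold the chamber at 37°C. Align the cameras and acquire with 488 and 561 nm excitation together at 1 Hz or faster. Include a vehicle run.

2. Build the event list with the green channel hidden. This is essential, since it lets drops without flashes be counted. Accept sharp TMRM decreases that exceed baseline noise and recover, and treat any synchronously dimming region as a single event.

3. Reveal the green channel and reject focus shifts. Score a flash wherever SypHer climbs above noise in that region with the same onset, give or take a frame. Potential may recover later than pH.

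4. Calculate depolarizations per minute and coupled events over all depolarizations for each cell, before and after treatment. A period without drops gets a zero rate and no coupling value. Aim for about 60–200 drops per condition from at least three independent experiments.

5. Run your paired comparison on each measure. A rate change implicates event initiation, and a coupling change implicates the pH response without identifying its molecular cause.

Make sure both signals remain usable after treatment. Check cell health too, because apoptotic stress reduces coupling even before cytochrome c release. Experience with this approach varies among labs, so see whether your own untreated recordings give coupling of roughly 90% or better before relying on it.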